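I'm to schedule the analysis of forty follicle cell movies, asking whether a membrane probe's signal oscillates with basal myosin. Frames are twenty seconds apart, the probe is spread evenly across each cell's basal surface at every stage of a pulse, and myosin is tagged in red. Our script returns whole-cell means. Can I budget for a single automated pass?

I'd be reducing an entire surface to one number, which can bury a response if some areas stay put or move the opposite way. Myosin phosphatase is the obvious worry in these cells. It shifts toward the myosin patch at the expense of the surroundings, so its oscillation shows in a small region while the cell mean stays almost flat.

That requires different parts of the surface to behave differently, though, and this probe is uniform throughout the cycle. If the centre rises by a tenth, so does everywhere else. A small square would give me the same trace from fewer pixels, with more noise.

One pass will do, then. I'll take whole-cell means for both channels, correct bleaching, normalize each trace to its mean and cross-correlate them. I needn't set aside any time for placing regions.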